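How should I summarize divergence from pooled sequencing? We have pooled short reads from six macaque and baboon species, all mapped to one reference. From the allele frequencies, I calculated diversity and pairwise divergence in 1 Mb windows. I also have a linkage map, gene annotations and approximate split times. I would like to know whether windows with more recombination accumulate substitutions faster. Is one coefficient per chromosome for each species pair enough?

**Best answer:** The usual approach correlates divergence with recombination over whole chromosomes, but that can give the wrong sign for the interior, with pools just as with assemblies. Highly recombining ends can diverge faster, probably partly through GC-biased gene conversion, and overwhelm a negative relationship elsewhere.

Plot divergence by position. If the ends curl upward in older pairs, calculate each pair's covariance with recombination twice, using all windows and then the middle half. Shift the cutoff to test the sign's stability.

Now regress each set on split time. Half the slope estimates the covariance between substitution rate and recombination. Avoid correlation, whose denominator also grows with time. For intervals, resample identical genomic blocks across pairs.

Report both fits. An interior covariance that is negative and keeps falling suggests slower substitution where recombination is higher, consistent with more efficient purifying selection. Before interpreting it, check exon density, GC content and whether the change far exceeds your within-species diversity–recombination covariances. Mutation rate variation remains an alternative.

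Findings differ between labs, so test for the reversal on each of your chromosomes.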